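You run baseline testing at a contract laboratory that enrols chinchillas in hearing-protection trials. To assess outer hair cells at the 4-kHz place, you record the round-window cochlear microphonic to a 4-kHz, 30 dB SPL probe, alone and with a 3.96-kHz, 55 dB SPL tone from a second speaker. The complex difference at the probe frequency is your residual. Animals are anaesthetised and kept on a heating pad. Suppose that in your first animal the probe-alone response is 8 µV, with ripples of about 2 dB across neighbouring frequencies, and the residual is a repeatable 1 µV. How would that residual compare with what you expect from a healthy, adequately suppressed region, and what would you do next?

A round-window electrode sums hair-cell currents as vectors and weights the nearby basal turn most heavily. The 8 µV therefore comes mostly from basal cells responding almost linearly, well below their characteristic frequency. The 4-kHz region contributes little because it is farther away and its rapidly changing phase causes cancellation. A 55 dB SPL neighbouring tone suppresses mainly that region, so even complete local suppression should leave most of the total intact.

The ripple gives a separate estimate of the local contribution. A small component rotating in phase against a large one produces a maximum-to-minimum ratio of (1 + r)/(1 − r), where r is their amplitude ratio. Taking 2 dB as peak to trough gives a ratio of 1.26, so r is about 0.115. Multiplying by 8 µV predicts about 0.9 µV. Because the residual is a complex difference, it recovers the suppressed component regardless of its phase relative to the basal response, and the measured 1 µV can be compared directly.

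Seriously incomplete suppression would leave the residual well below this estimate, which it is not. A suppressor 25 dB above the probe should be adequate, and raising it would recruit more basal cells. Separate speakers minimise source intermodulation, while the nearest cubic distortion products fall at 3.92 and 4.04 kHz, away from the probe. Neural phase locking is weak at 4 kHz. Drift could produce a subtraction residual, but is unlikely to give a repeatable one matching the ripple in a warmed animal.

The 1 µV residual is about what a healthy, adequately suppressed 4-kHz region should give. Confidence is fairly high, although the ripple estimate is approximate. Record it as this animal's baseline and continue testing with the same settings.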